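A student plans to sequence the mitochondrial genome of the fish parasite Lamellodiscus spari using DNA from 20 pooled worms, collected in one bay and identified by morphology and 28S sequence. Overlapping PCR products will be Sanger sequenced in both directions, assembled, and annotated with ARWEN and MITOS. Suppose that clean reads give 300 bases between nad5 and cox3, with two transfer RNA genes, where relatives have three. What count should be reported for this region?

A mitochondrial DNA molecule in these worms passes through collection, preservation, extraction and amplification before it is read. During waits and transfers it may be nicked or broken as the tissue dies, but it does not neatly excise a transfer RNA gene and rejoin. Damaged molecules mostly fail to amplify, so the survivors retain the gene order of the living animal. In the pool, copies from 20 worms compete, and a common length variant would produce overlapping traces beyond the point of difference. Clean reads argue against such a mixture.

The molecule is more vulnerable during PCR. In each cycle it is melted and cooled, and a single strand can fold or misalign between repeats, letting the polymerase skip a segment. The shorter copy may then be favoured. To change the count, however, a deletion would have to remove a gene of about 65 bases and almost completely displace the intact product. Ordinary transfer RNA stems are copied readily, so this is unlikely unless there are substantial flanking repeats, multiple bands or disagreements between overlapping products.

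The third gene could also be copied faithfully and then overlooked. Two genes occupy roughly 130 bases, leaving about 170, which is enough room for another. Flatworm mitochondrial transfer RNAs can lack an arm, but ARWEN and MITOS use different approaches and both accommodate many such structures. Spare sequence alone is weak evidence, since noncoding DNA is common here and transfer RNA genes are the most frequently relocated mitochondrial genes. Aligning the spacer with the relatives' third gene and searching the rest of the assembly would address this possibility.

The count to report is two transfer RNA genes between nad5 and cox3. If the third occurs elsewhere, it should be described as relocated. If it is found nowhere, it should be described as not detected, which does not establish loss.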